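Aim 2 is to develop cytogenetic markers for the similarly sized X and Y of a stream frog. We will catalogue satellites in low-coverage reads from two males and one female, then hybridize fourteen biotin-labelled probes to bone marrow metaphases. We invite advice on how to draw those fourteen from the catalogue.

This aim relies on bulk amounts to find a difference in pattern. Bulk comparisons are blind to rearrangement, and respond weakly to any region holding a minor share of the material, while passing on all the variation from other regions.

With three frogs, individual autosomal differences could produce even the largest male excess. Conversely, a family with a strong Y block, or with sites on different arms of X and Y, could look unbiased. A panel ranked on male/female ratio might lead you to report, wrongly, that no satellite separates the pair.

Please commit roughly seven probes to families selected whatever their ratio, with both highly and moderately abundant tandem repeats represented. Assign no more than seven to biased families (at least 2, below 0.75, or no female reads), in descending abundance in each direction. Do not exclude rare, strongly male-biased families: support is thin, but they may mark only Y. Budget for scoring signal positions in several frogs per sex, including the three sequenced.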